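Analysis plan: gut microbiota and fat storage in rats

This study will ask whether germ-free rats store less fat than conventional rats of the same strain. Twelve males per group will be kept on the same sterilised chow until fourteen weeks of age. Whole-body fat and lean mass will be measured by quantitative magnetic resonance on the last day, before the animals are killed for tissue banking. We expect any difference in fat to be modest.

The primary outcome should be the weight of fat depots dissected blind, with scanned fat checked against it. Germ-free rats, like germ-free mice, have an enlarged caecum. In young adult male C57BL/6J mice on chow, germ-free EchoMRI fat values are between a twentieth and a half lower after death and caecum removal, and track the live values poorly. Misreading of caecal contents is the probable cause, although the terminal procedure itself could shift the values. That finding concerns mice, but a similar effect in rats could obscure or mimic a modest difference.

**Collection.** One technician will weigh each rat and remove and weigh its caecum with the contents intact. Because that organ reveals microbial status, a second technician will work out of view, knowing only an animal code. This person will dissect and weigh interscapular brown, inguinal white and visceral white fat, using boundaries fixed in advance.

**Comparison.** Each depot will be analysed in grams. We will check for a group difference in size, defined as body mass less the full caecum. Where there is one, our first model will be depot mass = intercept + group effect + slope × size. Total body mass will not be used, since it would count the extra gut contents as a larger rat.

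**Scanner check.** Live fat readings will be plotted against the sum of the depots for each group. We will suspect interference from the caecum if germ-free rats lie above conventional rats, or spread more widely, at equal depot mass.

**Corrections.** Subtracting caecal weight from body weight cannot alter a fat reading. We will not use carcass rescans as a correction either, because in conventional mice dissection and caecum removal produce an unexplained rise in measured fat.

**Reporting.** Dissection is chosen because it is practical and excludes caecal contents, although it recovers only part of the fat and is not established as more accurate. The study's conclusion will follow the depot comparison, described as an index of adiposity.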